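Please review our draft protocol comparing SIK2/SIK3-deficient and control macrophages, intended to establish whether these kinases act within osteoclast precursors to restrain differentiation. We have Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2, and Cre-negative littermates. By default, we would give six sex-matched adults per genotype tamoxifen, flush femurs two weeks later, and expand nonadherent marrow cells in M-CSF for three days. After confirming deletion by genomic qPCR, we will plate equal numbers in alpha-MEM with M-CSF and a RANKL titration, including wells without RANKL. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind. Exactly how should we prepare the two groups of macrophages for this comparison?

The claim is that SIK2 and SIK3 act within the precursors, so the two cultures should differ in those kinases while sharing the same history. Giving both genotypes tamoxifen balances the drug's own effects on bone, and littermates control for background. However, ubiquitin-CreERt2 deletes throughout the body. In osteoblasts and osteocytes, parathyroid hormone signals largely by inhibiting these kinases, so their loss mimics sustained hormone stimulation, raising RANKL and bone turnover. For two weeks, the mutant precursors would therefore inhabit a remodeling, osteoclast-promoting marrow, with possible systemic metabolic disturbance, that control precursors never encounter.

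Three days in M-CSF removes soluble signals, and taking nonadherent cells removes much of the stroma, but neither reliably erases priming or a shift in precursor composition. Equal plating matches cell numbers without matching the fraction able to form osteoclasts. Wells without RANKL would reveal spontaneous differentiation but miss heightened sensitivity, and genomic qPCR establishes only that deletion occurred. A shifted RANKL response could thus arise even if the kinases did nothing within precursors.

Deleting after harvest removes this difference in history, and the existing mice allow it. It leaves two concerns. Hydroxytamoxifen can itself affect osteoclast formation, which identical exposure and washout balance. Activated Cre can impair proliferation, which Cre-negative cells cannot control for.

Dosing the mice carries a serious risk of mistaking an effect of the marrow environment for an intrinsic one, so both groups should come from untreated animals. Expand the nonadherent cells in M-CSF and expose both genotypes to 4-hydroxytamoxifen, with roughly 0.3 to 1 µM for three days as a starting estimate. Wash it out, confirm deletion of both genes, and replate equal viable numbers for the planned RANKL titration and blind scoring. As the one added precaution, treat CreERt2 cells lacking floxed alleles in parallel.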